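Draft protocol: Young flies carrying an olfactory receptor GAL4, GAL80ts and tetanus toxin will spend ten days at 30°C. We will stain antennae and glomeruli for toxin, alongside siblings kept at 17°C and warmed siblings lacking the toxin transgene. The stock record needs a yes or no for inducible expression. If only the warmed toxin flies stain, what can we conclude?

Comments: Nonspecific antibody binding is the obvious worry, but the transgene-free siblings cover it.

Long, strong exposure can also produce injury that imitates a result, as when plant embryos killed by a hormone synthesis inhibitor seem specifically blocked in development. This induction may well damage young axons, which would confound a claim that silencing changes their shape. But injury misleads only if it could produce the answer. Your question is whether toxin is made, and a toxin-damaged neuron has necessarily made it. You could conclude that the stock is inducible.

1. Induce for ten days at 30°C as drafted.
2. Stain and image all three groups identically.
3. Record "yes" if the predicted pattern appears.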